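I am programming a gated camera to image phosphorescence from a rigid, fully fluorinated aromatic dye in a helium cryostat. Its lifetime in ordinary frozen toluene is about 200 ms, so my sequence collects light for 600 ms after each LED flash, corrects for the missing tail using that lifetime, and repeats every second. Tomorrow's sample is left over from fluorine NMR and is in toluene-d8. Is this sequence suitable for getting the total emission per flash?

Remeasure the lifetime in that sample before trusting the tail correction. Your triplet decays at just 5 s⁻¹, and solvent deuteration can remove roughly 1 s⁻¹ even from a dye without hydrogen. Using 200 ms would then undercount the emission. Budget for 1.3 to 1.4 times longer, up to 280 ms, although that factor is only a thinly supported guess. Degas the sample, flash every 3 s, and follow the decay for 2 s. Use the fitted τ in your correction, and space flashes at least 4.6τ apart for about 1% carryover.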